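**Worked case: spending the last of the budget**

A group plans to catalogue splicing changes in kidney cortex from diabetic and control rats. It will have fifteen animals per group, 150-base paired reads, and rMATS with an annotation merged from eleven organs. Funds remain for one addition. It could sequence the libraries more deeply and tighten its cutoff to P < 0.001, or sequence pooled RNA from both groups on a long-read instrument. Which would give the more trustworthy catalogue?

Begin with the source of the candidates, a reference that lists much more than the specimen contains. Any analysis built this way faces two questions: whether a candidate's measurements change, and whether the candidate exists. Greater precision on the first doesn't settle the second. An absent candidate probably inherits real changes from overlapping ones, and such changes won't average away.

In this case, isoforms from ten other organs may share exons or junctions with kidney transcripts that respond to diabetes. The first option could leave the group with an inflated catalogue and greater confidence in it.

The long reads are the better purchase. Because rMATS forms event templates from the annotation, unexpressed isoforms can markedly extend the significant list, adding real events together with structures absent from the tissue. A strict cutoff removes only some of the latter, so each path needs its own evidence.

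The group should run the same short-read alignments against the merged annotation and against isoforms supported in either group, then flag calls unique to the merged version. It should retain events whose two whole paths each fit an observed transcript. Where long-read coverage is thin, it should require pooled split reads across every defining junction. These checks have not been validated as a filter, so the most important events should be confirmed by RT-PCR.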